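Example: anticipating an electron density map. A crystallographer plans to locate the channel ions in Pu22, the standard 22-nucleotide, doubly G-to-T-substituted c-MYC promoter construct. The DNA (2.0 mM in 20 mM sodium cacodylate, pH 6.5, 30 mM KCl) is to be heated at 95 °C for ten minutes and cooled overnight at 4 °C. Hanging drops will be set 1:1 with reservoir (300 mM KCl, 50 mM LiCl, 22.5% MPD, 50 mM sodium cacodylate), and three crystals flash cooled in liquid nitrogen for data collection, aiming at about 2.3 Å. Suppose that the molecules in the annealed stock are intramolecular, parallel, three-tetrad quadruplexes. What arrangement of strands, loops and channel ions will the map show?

Pu22, TGAGGGTGGGTAGGGTGGGTAA, has four runs of three guanines separated by T, TA and T. Could the extra salt and MPD refold it during crystallization? That would require a competing topology that these conditions favour. Single-nucleotide loops strongly favour the parallel fold, potassium stabilises it, and dehydration by MPD also tends to promote parallel quadruplexes. The conditions therefore reinforce the fold already in the stock. Lithium and the modest amount of sodium compete poorly with potassium for the channel.

Packing may rearrange the flanking bases or stack two quadruplexes end to end, perhaps with an extra ion at the interface, while leaving each core intact.

The map should show each strand folded into four parallel G-tracts, forming three stacked tetrads of anti guanines joined by three propeller loops of one, two and one nucleotides. Two strong potassium peaks will lie on the central axis of each core, roughly 3.4 Å apart, each between adjacent tetrads and coordinated by eight guanine O6 atoms.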